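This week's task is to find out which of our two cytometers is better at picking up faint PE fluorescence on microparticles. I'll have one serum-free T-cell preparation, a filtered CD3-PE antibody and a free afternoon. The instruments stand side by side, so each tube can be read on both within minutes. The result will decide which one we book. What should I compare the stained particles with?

A weak antibody signal on particles makes me pause. Probes can attach without their target, and anti-CD3 can lift even CD3-free microparticles above an unstained or isotype sample. Some of my signal may well be of that sort.

It becomes an error, however, only when I translate light into antigen, and my question stops at the light. A PE molecule shines the same whatever holds it to the particle. Both machines will sample the same tube, so they receive the same mixture of specific and stray antibody, and its proportions can't change which detects PE better.

An unstained aliquot will do. I'll run it and the stained tube on each cytometer, gate comparable particles, and book the one that separates them better relative to the width of the unstained peak.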